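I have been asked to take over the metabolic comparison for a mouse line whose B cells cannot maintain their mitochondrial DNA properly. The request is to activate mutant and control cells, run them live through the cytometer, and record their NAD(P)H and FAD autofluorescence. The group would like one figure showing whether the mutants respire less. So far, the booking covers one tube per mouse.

One tube won't answer this. My first instinct was to look for NADH backing up and FAD/(NAD(P)H+FAD) dropping, but I learned that from short drug treatments. With a lasting defect, activated B cells may keep roughly the NAD(P)H they had at rest, with as much FAD as controls or more. I should expect the mutant ratio to come out higher, and on its own that figure could be mistaken for better respiration.

So what else do I need? Unstimulated cells of each genotype will show me how much of the normal activation increase is missing, which could be almost all of it. Glucose can alter the gap, so I'll split everything between media with and without it for 45–60 minutes and keep the temperature steady.

The deciding measurement is a baseline followed by oligomycin, titrated near 10 µM, with rereads until NAD(P)H levels off. If controls climb while high-ratio mutants stay put, I'll suspect impaired respiration. I'll plot both medians beside the ratio.

Not every lab sees this pattern, so I'm booking the respirometer as well.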